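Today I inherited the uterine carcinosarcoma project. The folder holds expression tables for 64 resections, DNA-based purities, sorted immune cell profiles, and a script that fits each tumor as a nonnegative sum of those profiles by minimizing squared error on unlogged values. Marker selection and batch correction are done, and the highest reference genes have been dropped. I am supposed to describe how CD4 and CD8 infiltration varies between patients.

Each profile comes from RNA pooled across malignant, stromal and immune cells, so a signature gene can reach levels in a tumor that it never reaches in sorted cells. Trimming the references won't have caught that. With residuals squared, one such gene could decide how the two similar T cell profiles split their signal, raising one estimate at the other's expense.

So I'll first correlate CD4 with CD8 across patients. If Pearson's r is -0.3 or lower, I'll list the top remaining signature gene in each tumor, delete that entire list from every tumor and the reference, and refit. I'll keep cycling until r is above -0.3 and describe those estimates.

Merging into total T cells is my fallback if r won't rise or I exhaust the distinguishing markers.

I need to record the deleted genes, which should be few, and both correlations. The last r proves nothing, since I chose when to stop. Better accuracy isn't established either, so I'll ask for stained sections to compare.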